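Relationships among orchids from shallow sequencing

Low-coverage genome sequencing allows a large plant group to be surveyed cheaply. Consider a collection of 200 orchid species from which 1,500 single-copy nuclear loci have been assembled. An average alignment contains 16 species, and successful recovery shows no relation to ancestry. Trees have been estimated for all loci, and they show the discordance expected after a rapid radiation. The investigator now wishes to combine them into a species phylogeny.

Analyze such data with Asteroid, unweighted ASTER and ASTRAL-III, provisionally favoring Asteroid and marking clades on which they differ. Both the amount and the distribution of absences govern this choice. Hybrid weighted ASTRAL outperforms ASTRAL-III when genes randomly lack 20–60% of species, yet may trail it at 80%. These orchid loci lack 92%, a level at which ASTRAL-III also becomes unreliable, although adding Asteroid's splits to its search largely repairs this. Clade-restricted recovery would instead call for support-weighted ASTRID. The thresholds rest on narrow evidence, so test borderline cases by simulating your own gaps.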